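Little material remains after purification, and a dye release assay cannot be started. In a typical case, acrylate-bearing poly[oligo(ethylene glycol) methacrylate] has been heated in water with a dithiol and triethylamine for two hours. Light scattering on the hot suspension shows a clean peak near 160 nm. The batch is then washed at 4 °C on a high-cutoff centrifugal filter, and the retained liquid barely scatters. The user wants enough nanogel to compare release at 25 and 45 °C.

Most people first try a tighter filter, but that may simply retain free polymer and give a release curve unrelated to nanogels. Cool an unfiltered sample below its cloud point. If scattering falls to near background, the particles are dissolving because they were never effectively crosslinked. Their size while hot cannot reveal this.

Remake the batch by precipitating polymer and reagents together from tetrahydrofuran (THF). This probably carries the dithiol and amine into the particles, whereas collapse from water leaves them mostly outside. Adding dithiol to already collapsed particles is untested and may meet the same obstacle.

1. Quantify the acrylates by NMR and allow half a mole of dithiol per mole of acrylate.
2. Make a THF solution containing about 0.5 mg of polymer per mL. Add 2,2′-(ethylenedioxy)diethanethiol, diluted to roughly 1 mg/mL in THF, followed by catalytic triethylamine.
3. Have three times that volume of deionized water ready at 70 °C. Save the release buffer for later, as salt increases particle size during formation.
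4. Drip in the fresh mixture with rapid stirring. THF will boil off, so use a vented flask in a fume hood.
5. Continue heating for two hours, allowing about an hour for evaporation.
6. Before filtering, follow size and scattering intensity through cooling and reheating. Proceed only if the particles persist, swell and contract again. Otherwise, verify the acrylate figure and try other dithiol and amine loadings.
7. If possible, look for clusters by cryogenic electron microscopy, since a release model may wrongly assume single spheres.

This remedy has been established for only one lightly acrylated copolymer, so let survival in the cold guide any adjustments. Once a batch passes, purify it, load the dye and measure release at both temperatures.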